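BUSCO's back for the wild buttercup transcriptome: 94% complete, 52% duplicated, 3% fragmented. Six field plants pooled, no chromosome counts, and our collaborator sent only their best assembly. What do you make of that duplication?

My best bet is that much of it is isoforms and alleles assembled separately. For an unfiltered transcriptome from six wild plants, 52% is unsurprising, and 94% complete with 3% fragmented indicates good gene recovery. Polyploidy is common in Ranunculus and could contribute, but this number can't establish it.

The quickest test is to keep the longest protein per gene and rerun BUSCO in protein mode with the same lineage set. Trinity and rnaSPAdes headers normally carry the gene grouping. If duplication falls to around 10 to 20%, isoforms were the main cause. Also ask your collaborator how the assembly was made and what "best" meant, since merging assemblies or choosing on completeness favours redundancy. DETONATE's RSEM-EVAL score also tends to tolerate duplication, while TransRate often prefers a leaner assembly. They don't always disagree, so if a score decided it, ask for both scores and the BUSCO breakdown for each candidate. Request the reads and gene-to-transcript map in the same email.

If duplication stays high, cluster the coding sequences with CD-HIT-EST at 98% and 95% identity, checking BUSCO each time. A sharp drop with steady completeness means the copies are very similar, as expected for alleles or recent polyploid copies. Persistent, more divergent pairs suggest older duplication or hybrid ancestry. A Ks plot can reveal an older genome duplication, though a recent one blends in with allelic variation.

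Pooling makes ploidy hard to read from these data, especially as the plants could include different cytotypes or lookalike species. Look up the species in the Chromosome Counts Database, and if the answer matters, get flow cytometry on individual plants, ideally calibrated with a root tip count. If the six were barcoded separately, assembling one alone would show how much pooling contributes.

For expression work, keep the assembly and aggregate counts to genes or Corset clusters. For phylogenetics, use one protein per gene and check gene trees for paralogues. Either way, keep the original and don't force duplication down to a target, because you may erase real gene copies.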